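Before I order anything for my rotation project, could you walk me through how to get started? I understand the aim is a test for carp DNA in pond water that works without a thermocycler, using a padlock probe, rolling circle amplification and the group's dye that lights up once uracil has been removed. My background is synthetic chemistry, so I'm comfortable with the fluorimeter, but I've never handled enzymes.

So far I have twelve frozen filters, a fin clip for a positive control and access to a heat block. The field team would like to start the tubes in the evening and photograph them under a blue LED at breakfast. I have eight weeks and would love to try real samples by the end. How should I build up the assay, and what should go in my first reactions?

Build it backwards, proving the dye first, then amplification, then ligation. Order phi29 polymerase, T4 DNA ligase, uracil-DNA glycosylase (UDG), separate dNTPs, dUTP, a uracil-containing oligo and its complement, a 5′-phosphorylated padlock against a carp-specific mitochondrial sequence, a synthetic target and a phosphorothioate-protected primer. Keep enzymes on ice, add them last and never vortex them.

In week one, test 1 µM uracil oligo with dye, with and without UDG, both single-stranded and duplexed, since your product will be single-stranded.

Next, ligate 10 nM padlock on 30 nM target for an hour at room temperature. Put 2 µL into 20 µL of phi29 buffer containing 50 nM primer, 5 units of polymerase, 1 unit of UDG, about 10 µM dye and 250 µM of each nucleotide, replacing 0, 0.5, 1, 2, 10 or 50% of the dTTP with dUTP. Incubate overnight at 30 °C alongside no-target, no-ligase and no-UDG controls, and photograph through an orange filter. Open finished tubes away from your setup bench.

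Choose the dUTP fraction at breakfast, since a short pilot can mislead. High fractions light up first, but around 1% can finish brighter, possibly because crowded dyes quench each other. Your circle may have a different optimum, so run the whole series.

Spend weeks four to six on target dilutions and fin DNA, denatured at 95 °C and cooled before adding ligase. Then extract two filters, spiking a portion of each extract to check for inhibition.

Sensitivity is your main risk, because pond DNA is usually too scarce for linear RCA. Borrow a qPCR run for comparison, and expect to need a second primer for hyperbranched amplification.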